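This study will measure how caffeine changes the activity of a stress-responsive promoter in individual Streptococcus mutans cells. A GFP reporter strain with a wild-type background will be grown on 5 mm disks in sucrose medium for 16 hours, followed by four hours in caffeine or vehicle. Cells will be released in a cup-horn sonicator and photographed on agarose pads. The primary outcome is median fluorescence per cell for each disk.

Caffeine can make established biofilms resist sonication within four hours, apparently because an induced lectin anchors cells to glucan. Settings sufficient for vehicle disks may therefore leave the strongest responders in unmeasurable clumps. We will first test both arms at 4, 8, 12 and 16 ice-cold cycles of 10 seconds on and 10 seconds off. In at least three transmitted-light fields per sample, we will calculate the share of cell area in objects exceeding two cells. All disks will receive the shortest schedule that makes this share similarly low in both arms without reducing control fluorescence or viability.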